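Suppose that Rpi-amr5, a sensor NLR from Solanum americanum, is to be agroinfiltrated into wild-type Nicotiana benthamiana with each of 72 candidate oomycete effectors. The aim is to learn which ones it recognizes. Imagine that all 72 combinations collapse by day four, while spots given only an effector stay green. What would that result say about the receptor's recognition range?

It would say nothing about range, as follows from how a dead spot arises.

An NRC-dependent sensor kills by activating a helper. A spot therefore dies either when an effector triggers the sensor or when the sensor activates an available helper unprompted. Death reports recognition only if the second route is closed. Effector-only spots cannot test that route, since they contain no sensor.

For Rpi-amr5, that route is open. It activates the resident helpers without an effector, so every spot containing it dies. This death disappears in nrc2/3/4 plants and returns when N. benthamiana NRC2 is restored. Exchanging 35S for the SaNRC4a promoter does not stop it.

The first step is thus to locate the background. Infiltrate sensor alone and empty vector into both genotypes at several bacterial densities. Death confined to wild type implicates the resident helpers, whereas death in both would rule out replacing these three as a cure. If death fades with dilution, a lower dose may serve, so long as effector responses remain.

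Removing helpers also removes the readout, so a quiet, working helper must be supplied. S. americanum NRC2 meets that need. Origin alone does not predict this, since S. americanum NRC3 gives effector-independent death with Rpi-amr5. With another sensor, you would try donor NRC2 first, checking that the combination is quiet and that the helper supports a known sensor and effector pair.

The assay follows. Deliver Rpi-amr5, 35S-driven S. americanum NRC2 and one effector into knockout leaves at OD600 0.2, and read at three days. Sensor plus helper should stay healthy, while recognition gives clear death. Retest hits with an unrelated sensor and the same helper to establish that they need Rpi-amr5.

This may miss some effectors, so leave negatives unresolved. Rescreen all 72 this way, and also co-express candidates with Rpi-amr5 in susceptible S. americanum SP2271 at OD600 0.5, reading at five days.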